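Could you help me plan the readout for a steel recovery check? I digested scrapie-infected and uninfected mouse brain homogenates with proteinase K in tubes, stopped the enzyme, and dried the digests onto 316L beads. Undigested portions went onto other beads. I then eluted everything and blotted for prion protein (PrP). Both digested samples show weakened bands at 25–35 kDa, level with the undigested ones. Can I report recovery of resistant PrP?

The usual approach is to require a 6–8 kDa downshift, which can miss resistant PrP when the protein is digested after drying onto steel. Your digestion ended before the protein touched the beads, so the usual criterion applies.

Do not report resistance yet. Unshifted bands, especially in the uninfected sample, point to incomplete digestion. Repeat with fresh enzyme, titrating until uninfected homogenate clears and infected homogenate gives a core at roughly 19–30 kDa. Then coat new beads and score recovery of that shifted core.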